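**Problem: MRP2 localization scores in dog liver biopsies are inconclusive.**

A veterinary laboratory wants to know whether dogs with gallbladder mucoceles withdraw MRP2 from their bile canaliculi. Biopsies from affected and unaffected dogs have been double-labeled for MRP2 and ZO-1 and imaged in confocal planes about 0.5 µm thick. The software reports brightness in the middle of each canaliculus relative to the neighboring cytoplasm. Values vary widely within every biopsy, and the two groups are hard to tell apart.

A thin optical plane through a canaliculus can pass through transporter-bearing microvilli or through fluid, whereas a matched pair of junction peaks marks membrane that is in focus. Central dimness is therefore ambiguous, which is the probable reason that center ratios and inside/total fractions discriminate poorly. The most useful change is to read MRP2 at the junctions and drop the center from the calculation.

**Procedure**

1. Find straight canaliculi without branches. Using 0.1 µm pixels, extract profiles at right angles to them, each 8 µm long and 0.3 µm wide. Run some longer ones first to see where MRP2 levels off.
2. Screen the profiles without looking at MRP2. The ZO-1 peaks must differ in height by no more than 15%, the dip must fall below 20% of the weaker peak, and the tails must be flat. Start with a peak spacing of 0.8–2.5 µm and adjust it to canine canaliculi. Mismatched peaks suggest tilt. An automated screen may pass only a few percent.
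3. Rank what remains, giving equal weight to peak symmetry and dip depth, and take the top 20–30 from each image.
4. Total the MRP2 signal from left and right in three zones. M covers 0.5 µm centered on each ZO-1 peak, N covers the following 0.5 µm away from the lumen, and F covers 1 µm farther into the cytoplasm.
5. Calculate **M/(N + F)**. Retrieval makes it smaller.
6. Summarize each dog and compare groups of dogs, because single profiles overlap too much to classify.

**Checks and limits**

The mean ZO-1 trace should have two symmetric peaks, and unaffected dogs should resemble one another. Report the variance of the whole MRP2 profile as a second readout. Support for this ratio is limited and comes from rat liver, so validate it on canine tissue with known retrieval. Do not use it where the two junction peaks merge.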